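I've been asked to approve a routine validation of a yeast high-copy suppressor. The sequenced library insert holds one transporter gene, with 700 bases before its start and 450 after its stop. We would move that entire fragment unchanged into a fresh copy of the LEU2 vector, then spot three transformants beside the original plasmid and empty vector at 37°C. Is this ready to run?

I am about to let a cloned product represent the natural protein, which is risky whenever cloning attaches something that changes its contacts. With library hits, that happens when an insert ends inside a gene and the vector supplies a tail. The altered protein may suppress, and an epitope-tagged subclone can mimic it.

All of that requires extra residues. Here the ribosome meets the gene's own stop 450 bases before the junction, and moving the fragment unchanged adds no tag. Both plasmids therefore encode the ordinary transporter.

I'll approve the plan as written, with all the strains on the same plates. This already tests the full-length, untagged gene, so comparable rescue will support dosage suppression.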